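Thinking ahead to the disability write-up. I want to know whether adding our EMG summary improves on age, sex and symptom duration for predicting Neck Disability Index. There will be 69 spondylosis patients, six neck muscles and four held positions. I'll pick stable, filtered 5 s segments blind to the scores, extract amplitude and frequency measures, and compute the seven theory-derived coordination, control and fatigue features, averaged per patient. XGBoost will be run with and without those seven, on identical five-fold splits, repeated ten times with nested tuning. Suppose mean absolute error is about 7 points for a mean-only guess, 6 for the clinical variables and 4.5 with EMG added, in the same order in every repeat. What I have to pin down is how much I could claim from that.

I start with what differs between the two models. They share patients, outcome, splits and tuning procedure, and segments are chosen blind to the scores. Averaging per patient keeps anyone from appearing in both training and test data. The comparison therefore isolates what the seven features add.

Could choosing them by theory have discarded useful signal? It could, but that would mean EMG has more to offer, and would not undo the gain observed. With about 55 patients per training set, automated selection across six muscles and four positions could easily do worse. I just cannot call my seven optimal.

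Next I wonder whether the features carry something besides muscle function. Neck fat affects EMG amplitude and frequency, and pain affects how people hold a position, and neither is in the clinical model. For body build to explain the gain, it would have to predict disability better than age, sex and duration together, which seems unlikely. Guarding is more plausible, but it is legitimate predictive information and only limits a causal interpretation.

Does sampling error cancel? Identical splits remove much of the luck of partitioning, but all ten repeats reuse the same 69 people. Their agreement shows stability across splits, so I would base uncertainty on patients and would not treat fifty folds as independent. That affects the precision of the gain without giving me a reason to expect it to vanish.

I can claim that, in internal cross-validation, the EMG summary improved prediction of Neck Disability Index beyond age, sex and symptom duration, reducing mean absolute error from about 6 to 4.5 points. That is 1.5 points, or 25%, and about 36% below the mean-only guess. I would report it as added predictive value for concurrent disability in this cohort, with performance elsewhere and clinical usefulness still to be established.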